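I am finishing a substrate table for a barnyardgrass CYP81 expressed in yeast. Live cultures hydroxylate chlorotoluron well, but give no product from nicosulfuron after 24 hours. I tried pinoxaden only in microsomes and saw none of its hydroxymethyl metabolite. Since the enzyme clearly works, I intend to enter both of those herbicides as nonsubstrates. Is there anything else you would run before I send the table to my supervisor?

Give each herbicide the assay it has not had. Feed pinoxaden to live cultures for 24 hours and expect the de-esterified carboxylic acid, [M+H]+ 347.160, even though microsomes were blank. Check the alcohol at 333.181 too, but effectively irreversible acid formation can remove it all despite yeast's reductases. Confirm any acid by fragmentation and comparison with empty vector. Then test nicosulfuron in microsomes with NADPH, because cells that oxidize an easy substrate can still miss this activity. Poor uptake is suspected but unproven, so match doses and measure uptake if the assays disagree.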